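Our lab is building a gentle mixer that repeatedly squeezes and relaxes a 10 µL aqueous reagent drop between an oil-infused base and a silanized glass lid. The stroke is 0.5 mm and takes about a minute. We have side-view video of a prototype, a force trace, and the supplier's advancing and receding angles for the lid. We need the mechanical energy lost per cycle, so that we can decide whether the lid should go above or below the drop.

Calculate the loss from the angles and radii measured during actual cycling, separately for each direction and orientation. The supplier's angles may stop applying once the device is assembled.

The reason is that oil can cloak the drop and reach the lid. Without a texture to retain a film, it may form a ridge that pins. The base then does nearly all the sliding, while the lid's radius barely changes and its angle sweeps about twice the dry range, without plateaus. A model with dry limits would let the lid's contact line slide too soon. A model with two lubricated plates would predict almost no loss at slow speed.

1. Establish the lid's condition. Look for transfer of dyed oil, and cycle a sessile drop's volume before and after oil arrives. A wider angle range points to a pinning ridge.
2. At each height h, extract the angle θ and contact radius R at both plates, along with the signed principal curvature radii R₁ and R₂.
3. Measure the tension γ of an oil-cloaked pendant drop. It can be roughly a quarter below the clean value, and calculated forces scale with it.
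4. Derive the force at the lid. Tension acts around a perimeter of 2πR, contributing −2πγR sin θ. Laplace pressure acts over an area of πR². Together they give F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), with attraction negative. Check this against the force trace.
5. Work is force integrated over distance, so the loss is the enclosed loop area, W = |∮F dh|. Integrate the stretching and compression branches over the same heights and subtract.
6. Invert the assembly and repeat. Expect greater force hysteresis with the infused plate on top, probably because gravity helps oil transfer.

Choose the orientation with the smaller loop if low loss is the aim. Support for this picture is limited to one coating, liquid and oil at slow speeds, so remeasure before running the mixer faster.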